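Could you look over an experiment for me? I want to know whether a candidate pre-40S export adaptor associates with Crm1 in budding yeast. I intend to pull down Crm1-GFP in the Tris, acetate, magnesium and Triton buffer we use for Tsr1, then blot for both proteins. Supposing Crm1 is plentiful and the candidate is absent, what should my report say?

The customary reading takes good bait recovery as proof that the pulldown worked, but your buffer can deliver Crm1 without even its known pre-ribosomal cargoes. Probe for 20S and 27S too. If they are missing, the candidate's absence tells you nothing.

In that event, first try this entire recipe: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Crm1 recovers both RNAs in it without extra Ran. For protein partners, you can lyse in it with 0.5% NP-40 and dilute to 0.2% before binding. Compare the buffers at similar bait recovery, with untagged controls.

Should cargoes appear only in phosphate, you could safely write, "Cargo recovery depended on the buffer." Writing "Phosphate preserved Ran-GTP" would present a conjecture as a finding.

Report the candidate as not detectably associated only if the same pulldown enriches the known cargoes. Otherwise, call the test inconclusive.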